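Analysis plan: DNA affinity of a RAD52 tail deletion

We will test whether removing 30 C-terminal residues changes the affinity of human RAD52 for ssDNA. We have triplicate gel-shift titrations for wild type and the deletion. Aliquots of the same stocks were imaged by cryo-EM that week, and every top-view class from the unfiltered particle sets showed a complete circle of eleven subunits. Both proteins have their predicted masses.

We will compare the titrations directly. For each lane, we will subtract background and divide bound signal by total signal. Each replicate will be fitted with the same binding model, allowing for probe depletion where necessary. We will report the ratio of apparent dissociation constants with its confidence interval.

Such a comparison can mislead when stocks contain different proportions of open and closed rings. These forms are indistinguishable by SDS-PAGE, intact mass or circular dichroism, but closure can cost about an order of magnitude in affinity, and tail deletions can promote it. Mixed stocks call for high-resolution cation exchange, identification of the peaks by microscopy and comparison within one form. Laboratories differ in whether they obtain mixtures, so anyone repeating this work should inspect their own batches.

Here, the images already show that both assayed stocks consist of closed rings. Unequal proportions cannot explain a difference, and no further fractionation is needed. We will interpret a reproducible affinity change as an effect of the deletion on DNA binding by the eleven-subunit ring.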